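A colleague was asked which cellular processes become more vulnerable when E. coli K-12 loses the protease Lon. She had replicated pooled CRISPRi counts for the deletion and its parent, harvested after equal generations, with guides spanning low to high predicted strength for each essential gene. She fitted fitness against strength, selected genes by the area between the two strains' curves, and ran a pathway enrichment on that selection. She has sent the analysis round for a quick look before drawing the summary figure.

**Review:** The gene list needs rebuilding before the enrichment can be trusted. Genes that are very sensitive in the parent reach the fitness floor with modest knockdown. If the deletion sensitizes them further, only their weakest guides show it, and the area stays small. Because genes in one pathway often share high sensitivity, a whole process could be missing from the figure.

Refit with the intercept free and negative midpoints allowed, keeping flat, depleted curves. For every gene, calculate f_deletion(0) − f_parent(0), the difference in fitted fitness at zero predicted strength. Bootstrap this and the area together, including replicate variation, and adjust across both sets of tests. Take genes passing either test, with no area requirement for the new hits.

Check that each addition rests on several weak guides with measurable counts. Label genes unresolved if every guide saturates in both strains. Then rerun the enrichment on the union, separately for each direction, using the assessable genes as background. Comparing it with the original will show whether the conclusion changes.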